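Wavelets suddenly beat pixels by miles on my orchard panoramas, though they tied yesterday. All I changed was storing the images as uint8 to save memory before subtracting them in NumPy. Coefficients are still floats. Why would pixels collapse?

Almost certainly your subtraction is wrapping around. A uint8 cannot hold negative numbers, so 10 minus 11 gives 255, and NumPy does this silently for arrays. Taking the absolute value afterwards does nothing, and squaring overflows too once a difference reaches 16. Your wavelet coefficients escape because they are floats.

1. Keep storing as uint8, but cast before subtracting, with `d = a.astype(np.float32) - b.astype(np.float32)`. Then take `np.abs(d).mean()` or `np.sqrt((d**2).mean())` as before. Casting after the subtraction is too late.

2. Rerun one of yesterday's pairs. The score should agree apart from rounding, and a scale factor if the originals ran from 0 to 1.

3. If it is still poor, display a stored image and check its minimum and maximum. Floats between 0 and 1 cast straight to uint8 become almost all zeros, so regenerate those from the originals with `np.round(np.clip(x, 0, 1) * 255).astype(np.uint8)`. Do any normalisation that produces negative values after loading.

Recompute every pixel score made since the change, and expect the tie to return.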